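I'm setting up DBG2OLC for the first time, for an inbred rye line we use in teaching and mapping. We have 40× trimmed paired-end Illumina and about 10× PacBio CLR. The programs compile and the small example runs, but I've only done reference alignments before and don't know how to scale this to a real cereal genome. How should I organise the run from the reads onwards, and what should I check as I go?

Run it in four stages: short-read contigs, overlap and layout, consensus, and polishing. Rye is 7 to 8 Gb and nearly 90% repeats, so expect a fragmented, incomplete draft. I'd budget about 1 TB of RAM, several terabytes of scratch and weeks of running time. Rehearse on public Arabidopsis reads at your coverage first.

Start with KMC and GenomeScope to confirm coverage and low heterozygosity, and convert the PacBio reads to FASTA. Run SparseAssembler with k 51, g 15, NodeCovTh 2 and EdgeCovTh 1, setting GS generously above the genome size because it governs memory allocation. Use the unscaffolded Contigs.txt, as misjoins would mislead the layout.

Filter the contigs next, keeping the original file. DBG2OLC uses them as anchors to overlap long reads, and deep ones tend to link unrelated reads, shallow ones are often errors, and tiny ones carry little information. Plot depth against length and find the single-copy band where long contigs cluster, which will be below 40 if you use the assembler's k-mer depths. Keep contigs over about 300 bp and within 0.5 to 1.5 times that depth, adjusting from the plot. Losing most is fine, as the long reads can still supply that sequence. The gain in rye is uncertain, so also run an unfiltered control with identical settings.

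For DBG2OLC, use reads of at least 1 kb and start with KmerCovTh 2, MinOverlap 20, AdaptiveTh 0.002 and RemoveChimera 1. The usual k is 17, but I'd try 19 because chance matches are common in a genome this large. Check the total length and N50 of backbone_raw.fasta, and tune before going further. If it is too small, try MinOverlap 10 and AdaptiveTh 0.001, and if it has misjoins, raise them. LD1 1 reuses the compressed reads, saving much time, provided k and the contigs are unchanged.

The backbone still has raw PacBio errors, so run the supplied BLASR and Sparc consensus script, which needs the backbone, DBG2OLC_Consensus_info.txt, and the same filtered contigs and long reads concatenated. Follow with two rounds of POLCA, then assess with BUSCO's Poales set, Merqury and dot plots against the Lo7 reference.

If the draft disappoints, RagTag can order it against Lo7, though it inherits that line's arrangement. For mapping markers alone, calling variants against Lo7 is quicker and better, while a reference-quality assembly calls for about 25× HiFi.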